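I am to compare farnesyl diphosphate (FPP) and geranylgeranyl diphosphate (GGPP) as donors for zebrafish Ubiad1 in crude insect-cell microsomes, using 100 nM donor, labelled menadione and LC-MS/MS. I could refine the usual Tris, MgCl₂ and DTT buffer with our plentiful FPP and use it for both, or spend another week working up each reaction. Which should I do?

The shortcut lets one substrate choose the conditions under which its rival is judged. Whenever two substrates respond differently to an ingredient, tuning for one builds a preference into the comparison.

Magnesium is my candidate here. With human UBIAD1 in microsomes, adding up to 30 mM can boost the FPP and geranyl diphosphate reactions, yet MK-4 formation from GGPP is best with none added. If the fish enzyme is similar, FPP would lead me to a high concentration, and I would then mistake GGPP for a poor donor. That is only a suspicion, as the mechanism is unknown and even the human results vary between labs.

I'll take the extra week. Each donor gets its own series of 0, 0.1, 1, 10 and 30 mM added MgCl₂, starting in 100 mM Tris-HCl at pH 8.5 with 1 mM DTT. Opposite slopes would confirm the suspicion. I'll scan pH too, since the human optimum may not transfer. Then I'll compare the donors in one buffer and at their separate optima, recording the magnesium beside every ratio.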